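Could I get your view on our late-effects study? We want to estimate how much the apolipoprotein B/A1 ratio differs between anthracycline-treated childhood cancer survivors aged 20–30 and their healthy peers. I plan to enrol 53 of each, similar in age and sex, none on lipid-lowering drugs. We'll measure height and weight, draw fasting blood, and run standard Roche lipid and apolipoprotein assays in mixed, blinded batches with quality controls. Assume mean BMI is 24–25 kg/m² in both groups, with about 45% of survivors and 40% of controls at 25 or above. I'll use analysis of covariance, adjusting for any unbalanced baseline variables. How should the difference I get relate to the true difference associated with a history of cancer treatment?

Excess weight tends to raise apolipoprotein B and lower A1, so including overweight participants could in principle distort the comparison. To do so, however, weight must differ between the groups. Here the mean BMIs are within one unit of each other, and the five-point gap in overweight prevalence amounts to two or three people. If the ratio rises by roughly 0.01–0.02 per BMI unit, the imbalance contributes at most about 0.02 before adjustment, and probably less. Producing a spurious difference of 0.1 would take a gap of five or more BMI units. Overweight participants therefore mainly add spread, and excluding them would sacrifice precision and representativeness.

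A second consideration is that treatment can itself alter weight, so adjusting for BMI could remove part of the association being sought. With BMI so similar, the amount removed would be equally small. Survivors may carry more fat at the same BMI, but if that follows from treatment, it belongs in the difference. The practical precaution is to keep likely consequences of treatment, such as triglycerides or insulin resistance, out of the covariates even if they are unbalanced.

Sampling error is the larger uncertainty. Taking a rough between-person standard deviation of 0.15–0.20, two groups of 53 give a standard error of about 0.03–0.04. Assay imprecision of a few percent adds little, and mixed batches prevent drift from favouring either group.

The measured difference should therefore be an approximately unbiased estimate of the true difference associated with a history of cancer treatment, with a 95% confidence interval of roughly ±0.06–0.08. Estimates with and without BMI adjustment should agree closely, and the design can proceed as planned. The result will describe the survivors' cancer and treatment history as a whole, rather than the effect of anthracyclines alone.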